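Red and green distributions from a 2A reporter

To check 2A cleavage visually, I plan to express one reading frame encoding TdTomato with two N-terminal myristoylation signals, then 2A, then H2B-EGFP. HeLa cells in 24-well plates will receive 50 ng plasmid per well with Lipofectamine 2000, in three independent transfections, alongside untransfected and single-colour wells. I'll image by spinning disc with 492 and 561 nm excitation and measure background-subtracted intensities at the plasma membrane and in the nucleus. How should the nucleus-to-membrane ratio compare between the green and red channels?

During translation of 2A, the ribosome skips one peptide bond, releasing two separate proteins that each follow their own targeting signal. Myristoylated TdTomato associates with the plasma membrane and some internal membranes, while H2B-EGFP enters the nucleus and binds chromatin.

The nucleus-to-membrane ratio should therefore be much higher in green than in red. Green should be well above one and red typically below one, giving green nuclei inside red cell outlines. Because each ratio is calculated within one channel, differences in fluorophore brightness cancel. Any uncleaved fusion would carry both colours to the same place and bring the ratios closer together, so a wide separation indicates efficient cleavage.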